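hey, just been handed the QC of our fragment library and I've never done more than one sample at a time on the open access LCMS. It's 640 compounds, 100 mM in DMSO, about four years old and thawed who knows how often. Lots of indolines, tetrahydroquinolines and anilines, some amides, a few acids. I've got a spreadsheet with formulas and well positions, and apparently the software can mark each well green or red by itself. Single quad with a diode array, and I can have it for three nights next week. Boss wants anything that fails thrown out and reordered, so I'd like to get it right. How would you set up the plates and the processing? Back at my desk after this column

I'd run everything once over two nights and save the third for repeats. Let the software pass compounds, but review every red before binning it, because your chemotypes will produce false failures.

Thaw the stocks sealed, mix and check for precipitate. Dilute 2 µL into 38 µL DMSO, then tenfold into 50:50 acetonitrile and water for 0.5 mM. Eight 96-well plates with 80 compounds each leaves room for blanks and a test mix. Prepare each night's plates that day and seal them.

Inject 1 µL on a short C18, running 5 to 95% acetonitrile with 0.1% formic acid. A 2.5 minute cycle means about 15 hours a night with controls. Collect 210 to 400 nm and m/z 80 to 600 with polarity switching, since the acids may only show in negative. Try a dozen wells beforehand to check the import and plate orientation.

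Import salt-free formulas and search for M+H, M+Na and M−H. Make green mean the right mass under the main peak and at least 90% UV purity (85% if your boss agrees), excluding the DMSO front. Everything else means review.

Indolines and tetrahydroquinolines can oxidise both in old DMSO and in the electrospray, appearing 2 or 4 mass units low, while electron-rich anilines can give radical cations 1 unit low. If the odd ion tracks the expected one under a single UV peak, suspect the source. A separate peak with a different UV spectrum suggests real degradation. If you only see the low mass, check by NMR. Also look for polar fragments hiding in the DMSO front, and clean UV peaks that simply don't ionise.

On night three, rerun fresh dilutions with a longer gradient and lower cone voltage, using high pH for poorly retained bases if the column allows. Reorder only those confirmed degraded, wrong or missing, and store the replacements in single-use aliquots.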